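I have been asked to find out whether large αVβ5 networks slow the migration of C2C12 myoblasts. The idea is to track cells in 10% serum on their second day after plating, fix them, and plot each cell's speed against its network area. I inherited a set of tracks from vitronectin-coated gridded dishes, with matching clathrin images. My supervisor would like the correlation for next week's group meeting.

My correlation means nothing unless these cells have networks and I measure them whole. Vitronectin needs about ten days to give large ones, so the inherited cultures were probably too young. I will repeat the tracking on thin fibrillar collagen I, where one to three days should suffice. Since that advantage is not well quantified, I will check both coatings daily. Clathrin would miss most of each network, so I will outline interconnected αV and stonin1 signal, plot speed against that area, and treat plaque area as a separate variable.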